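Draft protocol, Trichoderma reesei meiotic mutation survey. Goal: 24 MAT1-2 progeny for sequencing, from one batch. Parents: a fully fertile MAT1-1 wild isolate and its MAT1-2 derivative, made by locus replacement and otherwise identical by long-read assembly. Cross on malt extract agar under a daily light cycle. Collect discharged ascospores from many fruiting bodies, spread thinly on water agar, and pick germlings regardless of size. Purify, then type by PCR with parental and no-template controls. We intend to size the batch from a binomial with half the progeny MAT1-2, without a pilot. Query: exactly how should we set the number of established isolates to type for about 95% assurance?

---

The binomial needs two things to hold: each established isolate must have an even chance of being MAT1-2, and the picks must be nearly independent. Mating type segregates equally at meiosis, so I am looking for something that distorts recovery afterwards.

My first concern would be a chromosome rearrangement between the parents, which could give inviable or aneuploid spores. Assemblies that match outside the mating locus rule that out, and leave little room for a linked viability difference or a spore killer. Repeat-induced mutation could affect duplicated sequence, but a clean replacement gives it no obvious way to remove one mating type. Picking germlings regardless of size limits selection on growth, and collecting discharged spores should make parental conidia a minor contribution.

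Independence deserves a rough check, because each ascus holds sixteen spores, representing four meiotic products copied four times. Sixty picks make about 1,800 pairs. If the pool contains a few thousand asci, which seems reasonable for many fruiting bodies, I expect less than one pair from the same ascus. Thin spreading also limits picking attached siblings. That barely changes the variance, and spores that fail to establish do not enter the count.

So I want the smallest n for which a binomial with probability one half gives at least 24 successes 95% of the time. With 59 isolates, the mean is 29.5 and the standard deviation is 3.84, so the chance of 23 or fewer is about 5.9%. With 60, the mean is 30 and the standard deviation is 3.87, and that chance falls to about 4.6%.

I am confident the plan can go ahead without a pilot. Type 60 established, purified isolates, counting only those with a readable PCR result, for about 95.4% assurance of at least 24 MAT1-2 progeny.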